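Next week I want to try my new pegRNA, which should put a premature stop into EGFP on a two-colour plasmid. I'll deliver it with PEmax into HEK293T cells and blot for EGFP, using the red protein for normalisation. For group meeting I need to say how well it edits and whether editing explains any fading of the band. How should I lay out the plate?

A fainter band won't be enough. In this system, even a targeted nickase without reverse transcriptase yields modestly less EGFP than non-targeted PEmax, with little change in mRNA. A lone non-targeting control would have me count that as editing. So I need PEmax and the nickase, each with my pegRNA and a matched non-targeting pegRNA, at equal DNA amounts. The nickase pair will show whether targeting alone costs protein. I'll sequence the amplicon too, and my efficiency figure will be correctly edited, indel-free reads over all mapped reads.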